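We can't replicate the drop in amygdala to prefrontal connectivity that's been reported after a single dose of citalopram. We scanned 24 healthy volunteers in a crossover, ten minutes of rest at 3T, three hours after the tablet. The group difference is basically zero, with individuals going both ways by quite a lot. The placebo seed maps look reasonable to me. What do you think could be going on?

My best bet is that the true effect is smaller than reported and lost in session noise. Amygdala connectivity from ten minutes of rest has poor reliability, and 24 people gives 80% power only for about dz = 0.6. Two placebo scans would also show people going both ways, so I wouldn't interpret them as responders and nonresponders. Check whether your confidence interval excludes the published effect. If it doesn't, your result is inconclusive.

Next likeliest is a difference in methods. Rerun once with their exact seed, target and denoising, especially global signal regression. Inspect temporal SNR in the amygdala and ventral prefrontal cortex for each session, since good group maps can hide individual dropout.

Exposure comes third. Three hours is near the oral peak, but the original may have used a higher or intravenous dose. Citalopram's half-life is about 35 hours, so test for an order effect if washout was under two weeks, and look at the placebo-first group separately.

The quickest diagnostic is to calculate each person's drug minus placebo difference from each half of the scan. If the halves disagree, measurement noise dominates, although agreement could still reflect daily state.

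If the null holds, report it with an equivalence test. For another attempt, I'd collect 20 to 30 minutes of multi-echo rest and plasma levels in about 50 people.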